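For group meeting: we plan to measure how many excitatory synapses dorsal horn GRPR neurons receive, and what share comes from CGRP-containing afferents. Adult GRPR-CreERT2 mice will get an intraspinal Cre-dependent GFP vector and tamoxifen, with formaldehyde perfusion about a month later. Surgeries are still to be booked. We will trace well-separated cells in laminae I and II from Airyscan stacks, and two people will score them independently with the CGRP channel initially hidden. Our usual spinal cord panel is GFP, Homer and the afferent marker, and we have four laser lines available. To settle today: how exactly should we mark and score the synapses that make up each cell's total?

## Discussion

Both the total and the CGRP share depend on every excitatory synapse producing a scorable punctum. Well-separated cells and Airyscan imaging limit misassignment, while independent scoring with CGRP hidden limits bias. Neither helps if a synapse carries too little Homer to be seen, because both scorers would miss it and agree.

Homer is a good general marker in the dorsal horn, but scaffold composition varies between synapses, and broad coverage of the neuropil does not establish complete coverage on GRPR cells. Missing synapses would lower the total and, if they favoured particular inputs, distort the CGRP share. The size of that loss is uncertain, but it is plausible enough to justify using the spare channel.

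VGLUT2 could fill that channel, but it is often weak in peptidergic terminals, and an apposition does not prove a synapse. A second postsynaptic protein, PSD-95, addresses the gap more directly. Its drawback is that formaldehyde fixation can mask it from conventional antibodies, so the staining should be piloted on spare tissue before surgeries are booked, preferably with a nanobody to avoid protease treatment.

The recommended panel is therefore GFP, Homer, PSD-95 and CGRP. With CGRP hidden, score each scaffold channel separately, accepting puncta that lie at the membrane of the GFP profile and persist through consecutive optical sections. Then merge the lists, counting each site positive for Homer, PSD-95 or both as one synapse, and record its marker class and position on spine, shaft or soma. Finally, reveal CGRP and count the sites directly apposed to a positive bouton. Divide that number by the combined total for each cell, reporting density per dendritic length wherever the tree is truncated.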